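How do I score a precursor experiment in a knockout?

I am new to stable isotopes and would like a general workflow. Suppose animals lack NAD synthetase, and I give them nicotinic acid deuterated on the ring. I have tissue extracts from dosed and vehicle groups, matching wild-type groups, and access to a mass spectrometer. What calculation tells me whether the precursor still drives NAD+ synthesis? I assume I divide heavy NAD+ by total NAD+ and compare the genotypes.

Start with a subtraction within each genotype:

Δtotal = mean total NAD+ after dosing − mean total NAD+ after vehicle

Your ratio reports where the rings came from, but a precursor can promote synthesis without donating its ring. BST1 catalyzes this reaction between the ribosides of nicotinic acid (NAR) and nicotinamide (NR):

heavy NAR + light nicotinamide → light NR + heavy nicotinic acid

Light NR then becomes light NAD+, with no need for the synthetase. Your ratio could sit at background while the pool grows substantially.

For the full workflow, first trace which atoms survive every plausible route. Next, measure each NAD+ species from M+0 to M+4 in moles per tissue mass, corrected for naturally occurring isotopes. A d4 ring usually turns up as M+3 after redox cycling. Calculate the difference above for light, heavy, and total NAD+, and put a confidence interval on each. The total tells you whether the dose enlarged the pool. Finally, measure heavy and light NAR, NR, and nicotinamide in those same extracts to find where the label drops out.

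A mainly heavy increase suggests that the ring was retained. Expect that in wild types, where it serves as your positive control. A light increase about as large as Δtotal favors base exchange, provided heavy NAR and light NR also go up. A light increase alone leaves the mechanism open, because the tissue might simply be consuming less NAD+. Watch for heavy nicotinamide too, since the same swap can put label in and masquerade as direct incorporation.

Keep your claims to the tissue and dose you tested. Support for this route rests on limited mouse work at high oral doses, and it probably matters where BST1 is plentiful and NAR builds up. To establish BST1's role, you would need the increase to vanish in animals lacking both enzymes.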